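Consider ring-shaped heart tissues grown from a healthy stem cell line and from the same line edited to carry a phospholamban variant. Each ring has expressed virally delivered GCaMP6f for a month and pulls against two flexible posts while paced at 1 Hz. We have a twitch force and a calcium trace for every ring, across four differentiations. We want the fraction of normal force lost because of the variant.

Let C and M be mean control and mutant forces without any virus. The target is 1 − M/C.

Transduction multiplies these forces by factors v(c) and v(m). A month of Ca²⁺ binding by the sensor multiplies them again, by s(c) and s(m). The observed ratio is therefore

R(sensor) = (M/C) × [v(m)/v(c)] × [s(m)/s(c)].

The last factor cancels only if both genotypes respond equally, which equal expression cannot guarantee. Buffering can weaken healthy rings, giving s(c) < 1, while relieving Ca²⁺-driven damage in mutants, giving s(m) > 1. Both changes shrink the apparent deficit, and replication removes neither.

Separating the factors requires splitting each batch of both lines into sensor, empty-vector and untransduced arms. Then

R(empty vector) = (M/C) × [v(m)/v(c)], and R(untransduced) = M/C.

Hence report 1 − R(untransduced). The sensor's distortion is

I = R(sensor) / R(empty vector) = s(m)/s(c).

Logarithms turn this into a genotype-by-vector interaction, so fitting log force with batch included supplies its confidence interval. I above one means masking. Evidence across variants is sparse, so measure I yourself instead of borrowing a correction.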